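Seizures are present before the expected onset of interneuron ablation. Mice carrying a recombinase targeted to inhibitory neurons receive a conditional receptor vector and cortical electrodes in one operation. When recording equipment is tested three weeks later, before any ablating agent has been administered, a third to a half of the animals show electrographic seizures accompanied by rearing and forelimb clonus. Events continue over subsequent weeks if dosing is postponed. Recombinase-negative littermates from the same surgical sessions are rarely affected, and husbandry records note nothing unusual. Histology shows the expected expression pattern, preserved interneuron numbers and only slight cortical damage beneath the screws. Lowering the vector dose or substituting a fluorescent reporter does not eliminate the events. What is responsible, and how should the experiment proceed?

The driver line is the likeliest cause, possibly aggravated by surgery. Recombinase insertion into Vgat may weaken inhibition without killing neurons, though a colony mutation could also contribute. Persistence with a reporter or lower dose argues against vector toxicity, and largely unaffected littermates argue against screw damage alone. Routine husbandry easily misses occasional seizures.

Pause dosing and check the insertion site and zygosity. Compare carriers given electrodes alone with carriers given vector and electrodes, about eight each, using video EEG through week six. Video of unoperated carriers will help show whether surgery is required.

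Use heterozygotes and shallower epidural electrodes, although heterozygotes can seize too. If seizures persist, change driver or use a Dlx enhancer vector in wild types. Mice already seizing can show at most that ablation worsens epilepsy.

When ablation resumes, record a two-week baseline after two weeks of recovery and set exclusion criteria beforehand. Randomize carriers to ablation, receptor plus saline, or reporter plus ablating agent, since recombinase-negative controls cannot reveal this background. Record through dosing and at least four weeks afterward, comparing each week's change from baseline between groups.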